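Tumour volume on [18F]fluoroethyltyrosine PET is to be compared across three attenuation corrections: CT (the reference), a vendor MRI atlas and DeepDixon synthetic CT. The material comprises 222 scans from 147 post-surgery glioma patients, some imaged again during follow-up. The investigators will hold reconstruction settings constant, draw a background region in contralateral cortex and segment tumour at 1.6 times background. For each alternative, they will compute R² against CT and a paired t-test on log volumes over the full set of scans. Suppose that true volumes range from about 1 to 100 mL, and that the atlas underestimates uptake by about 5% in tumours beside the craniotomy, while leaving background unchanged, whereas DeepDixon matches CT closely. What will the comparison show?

I'll start with what the uptake error does to the outline. Background is unchanged, so the threshold stays put while the affected tumour dims by 5%. A voxel now needs a true ratio of about 1.68 to be included, and the outer shell drops away. For a roughly Gaussian lesion peaking at three times background, I estimate a volume loss of about 15%. Sharply bounded tumours would lose less, while faint ones could lose a third or more.

Would R² reveal that? The volumes span a hundredfold range, so differences between tumours overwhelm errors of this size, and a proportional bias doesn't lower R² anyway. The paired test on logs asks whether the typical volume ratio differs from one, which is well suited to finding this bias.

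I also wonder about counting repeat scans as independent, since a patient's craniotomy could produce the same error at each visit. But there are only about 1.5 scans per patient. Even with strong correlation, I would expect standard errors to be understated by a factor of roughly 1.2 to 1.4. If the mean log difference were 0.10 with a standard deviation of 0.15, as a rough illustration, t would be about 10 with 222 observations and still about 8 with 147. Clustering could tip a borderline result, but it would not explain this one or the high R².

I expect both methods to show high R², probably above 0.95, with DeepDixon closer to one. The atlas will give significantly smaller volumes, by roughly 10 to 20% for tumours beside the craniotomy and less when averaged with distant tumours. DeepDixon's volume ratio should be near one, with a nonsignificant or practically trivial difference. The comparison will correctly favour DeepDixon, and reporting volume ratios with limits of agreement will show by how much.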